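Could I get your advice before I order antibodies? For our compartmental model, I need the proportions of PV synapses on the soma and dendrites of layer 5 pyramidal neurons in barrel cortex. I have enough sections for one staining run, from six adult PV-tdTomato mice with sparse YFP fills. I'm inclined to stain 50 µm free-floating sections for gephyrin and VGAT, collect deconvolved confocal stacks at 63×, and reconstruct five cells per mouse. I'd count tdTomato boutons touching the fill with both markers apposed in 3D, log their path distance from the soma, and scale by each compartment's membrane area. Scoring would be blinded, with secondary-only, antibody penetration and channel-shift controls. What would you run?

A marker can identify synapses convincingly and still distort a comparison if its coverage varies with location. Is gephyrin as dependable on the cell body as on the dendrites? General principles raise that question but cannot answer it. Experimental evidence, so far limited, suggests that gephyrin is scarce or undetectable at somatic PV contacts two or three times as often as at dendritic ones. Your rule would therefore probably give the soma too little inhibition, even with every control clean. The shortfall varies between cells, so a borrowed correction would be unsafe.

I would replace gephyrin with an antibody to GABA-A receptor α1, keeping VGAT and your imaging, blinding and scaling. Accept a tdTomato bouton when it contains VGAT and apposes α1 on the filled cell's surface. Then calculate, for each compartment, what fraction of VGAT-positive contacts the receptor confirms, since its completeness is not assured either. Similar fractions would support your proportions, while a gap should enter the model as uncertainty.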